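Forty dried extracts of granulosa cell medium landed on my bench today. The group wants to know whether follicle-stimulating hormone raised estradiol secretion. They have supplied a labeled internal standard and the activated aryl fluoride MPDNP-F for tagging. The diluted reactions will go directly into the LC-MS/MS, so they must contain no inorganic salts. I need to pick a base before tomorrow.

Most people would reach for DMAP, and I see no reason to differ. It falls short when estradiol is being sulfonylated, giving roughly two-thirds of the carbonate buffer yield with dansyl chloride and under half with pyridine-3-sulfonyl chloride. For either of those I would choose quinuclidine in acetonitrile. My tag is an activated aryl fluoride, however, and DMAP promotes its reaction with estradiol. I will add MPDNP-F and DMAP to the extracts, treat the calibrators the same way, and run the batch with our normal controls.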